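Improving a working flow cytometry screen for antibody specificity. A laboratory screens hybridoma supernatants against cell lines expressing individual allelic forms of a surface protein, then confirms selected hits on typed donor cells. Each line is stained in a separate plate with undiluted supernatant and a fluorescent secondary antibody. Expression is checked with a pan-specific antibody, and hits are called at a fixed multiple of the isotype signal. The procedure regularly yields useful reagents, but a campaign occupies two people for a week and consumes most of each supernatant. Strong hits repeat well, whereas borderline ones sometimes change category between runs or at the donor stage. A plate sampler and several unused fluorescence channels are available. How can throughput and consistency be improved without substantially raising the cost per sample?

I'd barcode the cell lines with fluorescent dyes and stain them together in one well. This uses your spare channels, cuts plates and supernatant use by roughly the number of lines pooled, and exposes every allele to identical staining and washing.

Two amine-reactive dyes, such as CellTrace Violet and CFSE, at three levels each give nine populations. Start with unlabelled, 0.2 and 2 µM, titrate until they separate cleanly, and read the secondary in APC to limit spillover. Include the untransfected parent, and quench and wash before pooling. Use about 10,000 to 20,000 cells per line with 25 to 50 µL of supernatant for 30 minutes on ice, add a viability dye, and collect at least 1,000 live singlets per population on the sampler. Freezing a large barcoded batch saves labour, provided the epitopes survive thawing. For repeated campaigns, stable fluorescent protein labels avoid dye loading altogether.

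Borderline calls probably move because a fixed multiple of a small, noisy isotype signal is an unstable threshold. Instead, subtract the parental signal in the same well and normalise to each line's pan-specific signal, measured in separate wells to avoid competition. Put a weak positive and spent-medium negatives on every plate, and use their variation to define positive, negative and retest zones.

Undiluted supernatants also vary in antibody concentration, so retest hits and borderlines neat, at 1:5 and at 1:25. Weak cross-reactions usually fade well before the main reactivity. Donor discrepancies may reflect lower antigen density than on your lines, so include a low-expressing line, and confirm on several Fc-blocked donors per allele.

Before switching, run 20 to 30 known supernatants, including borderlines, in both formats on two days. Swap the barcodes once to check for dye effects, and put blanks after strong positives to check carryover. If most supernatants are negative, an even simpler option is to screen against one unlabelled pool and resolve only the positives.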